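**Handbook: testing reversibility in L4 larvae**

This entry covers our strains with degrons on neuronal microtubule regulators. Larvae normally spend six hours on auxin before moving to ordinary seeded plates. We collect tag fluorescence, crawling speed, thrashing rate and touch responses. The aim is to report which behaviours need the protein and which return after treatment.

A quick score at transfer can list a behaviour as spared when it has yet to fail. It may deteriorate the next day while others improve.

1. Time each behaviour's decline over 1 to 24 hours of continuous exposure, staggering starts to equalise testing age. This matters most, because each has its own delay. Do not borrow adult timings, as even the order can differ.
2. Flag every onset later than six hours. Those behaviours should look nearly normal at transfer.
3. Follow fluorescence after each pulse length you use, because depletion continues until protein is rebuilt. Watch for late failure wherever the whole low-protein period exceeds a behaviour's delay.
4. Score everything at transfer and after 24 and 48 hours. Use age-matched controls, since the larvae will mature.
5. Include untreated tagged animals with and without TIR1, because background degradation can shift the baseline.
6. Report each behaviour as unaffected, recovering, persistently impaired or delayed in onset. State protein levels alongside, since incomplete replacement can explain a lasting defect.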